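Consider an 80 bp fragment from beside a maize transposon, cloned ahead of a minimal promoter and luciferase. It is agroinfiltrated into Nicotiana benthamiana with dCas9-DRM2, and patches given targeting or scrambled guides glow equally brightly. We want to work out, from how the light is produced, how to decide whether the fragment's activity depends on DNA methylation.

Add a targeted demethylase, dCas9-TET1, trying central and terminal guides separately. To see why, model light as leaf expression × binding effect × f(m), where m is methylation. If the host has already maximized m, DRM2 changes nothing, whatever f is. TET1 can lower m.

Dividing targeting by scrambled signal within a leaf cancels leaf expression. Dividing again by dead TET1's corresponding ratio cancels binding, leaving R = f(lowered m)/f(baseline m). Thus R below one means methylation supports activity, and above one means repression. Host saturation is only inferred, so measure both methylation levels by bisulfite sequencing.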